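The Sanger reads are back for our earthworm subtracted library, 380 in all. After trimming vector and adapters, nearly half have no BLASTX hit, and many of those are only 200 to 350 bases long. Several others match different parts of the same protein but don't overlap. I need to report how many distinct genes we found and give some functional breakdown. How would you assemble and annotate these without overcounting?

I'd assemble first, then merge by homology, and report "putative unigenes". Subtraction usually involves RsaI digestion, so one transcript often yields several nonoverlapping fragments.

Drop reads under 100 bases, remove rRNA, set mitochondrial reads aside, and split suspected chimeras at internal adapters or RsaI sites. Run CAP3 at 95% identity over 40 bases. Search contigs and singletons by BLASTN against earthworm transcriptomes and genomes, and by BLASTX against UniProt (E below 1e-5). Count fragments matching the same transcript, or different parts of one protein, once, unless there is evidence of paralogues.

Many no-hit reads are probably UTRs, so annotate them through any longer matching transcript. Report unigenes, merged gene groups and unassigned sequences separately, treating the total as a likely overestimate. Use eggNOG-mapper or InterProScan for broad functional categories, counting each group once.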